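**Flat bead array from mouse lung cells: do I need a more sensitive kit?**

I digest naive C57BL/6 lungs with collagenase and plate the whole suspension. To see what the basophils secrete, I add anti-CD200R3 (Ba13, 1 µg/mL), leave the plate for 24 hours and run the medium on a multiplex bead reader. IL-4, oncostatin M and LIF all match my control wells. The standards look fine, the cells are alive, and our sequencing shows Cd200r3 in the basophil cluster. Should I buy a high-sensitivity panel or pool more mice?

**Best answer**

First switch your stimulus to anti-FcεRIα, clone MAR-1, and harvest at 3 hours. Ba13 activates some basophil preparations, but at your dose it can leave all three cytokines at baseline in a lung digest, even though the transcript is there. Nobody knows why. MAR-1 can draw all three from the same suspension, and a better bead panel cannot detect protein that was never released.

Your timing would also cost you LIF. IL-4 and oncostatin M stay elevated the next day, but LIF does not, and spontaneous release is higher by then.

Here is how I would repeat it:

1. Perfuse and mince the lungs. Digest for 45 minutes at 37°C in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I, passing the tissue through an 18-gauge needle at 30 minutes.
2. Filter at 70 µm and lyse the red cells.
3. Seed a 96-well plate with one million cells per well in 200 µL of DMEM with serum. Even naive lungs need no enrichment, IL-3 priming or IgE loading.
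4. Set up unstimulated, isotype and MAR-1 wells, with antibodies at 1 µg/mL.
5. Take the supernatants at 3 hours and run your existing panel. IL-4 above isotype tells you activation worked.
6. Use flow cytometry on spare cells to look for c-Kit-positive mast cells in the FcεRIα-positive gate.

Before crediting everything to basophils, you will need to deplete or purify them, since MAR-1 also binds some Fcγ receptors and neutrophils express oncostatin M transcripts.

The evidence on Ba13 is thin and labs report mixed results, so keep a few Ba13 wells on that plate. If they stay flat while MAR-1 works, the stimulus is the likely culprit and your kit is adequate.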